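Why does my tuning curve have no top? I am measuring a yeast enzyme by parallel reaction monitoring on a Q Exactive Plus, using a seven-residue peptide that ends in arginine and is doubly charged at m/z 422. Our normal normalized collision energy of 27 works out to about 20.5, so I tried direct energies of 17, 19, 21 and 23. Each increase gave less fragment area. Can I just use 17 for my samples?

Curves like yours arise when every setting tested lies above the optimum. Short, doubly charged peptides ending in arginine seem to need very little energy to split, and the excess breaks up their useful fragments. At your m/z on this instrument, the best direct value is usually 10 or 12, around half what you calculated.

Go straight down to 10, the minimum allowed, then run 12, 14 and onward until the loss is obvious. Plot your top ten or so fragments separately and together. You may still see no top. In that case, use 10 and describe it as the best setting at the instrument's limit, with the true optimum possibly below it.

Before running samples, find a fragment free of interference in yeast digest and let its curve decide the final energy, provided the qualifiers still support ion ratios. Then check that choice against normalized energy 27 with three injections of each. The pattern is based on a modest number of peptides, and yours could peak somewhat higher.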